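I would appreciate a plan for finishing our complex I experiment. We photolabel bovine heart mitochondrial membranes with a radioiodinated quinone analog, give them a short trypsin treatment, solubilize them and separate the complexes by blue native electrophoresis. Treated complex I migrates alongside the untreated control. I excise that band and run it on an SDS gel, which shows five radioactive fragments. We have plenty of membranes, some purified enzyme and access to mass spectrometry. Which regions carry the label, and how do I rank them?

Analyze the full native lane before ranking anything. Excising one band selects the pieces that remained assembled in detergent. A complex this large could lose a heavily labeled fragment with no obvious change in migration, inflating the shares of your five. The evidence for such release is slim and comes from gradients, but your separation allows the same loss.

1. Run three matched samples: undigested membranes, a labeled digest, and a digest labeled in the presence of excess competing ligand.

2. Slice each lane from well to dye front, stopping the run before the front leaves the gel. Resolve every slice and the insoluble pellet on SDS gels, recording radioactivity and protein stain.

3. Identify all competable bands by mass spectrometry. Give this the most care. Mitochondria contain other quinone-binding proteins, and a complex I fragment could migrate among them, so competition and location cannot assign it.

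4. Measure each fragment wherever it runs. Its label-to-stain ratio without competitor, minus the ratio with competitor, gives specific labeling per unit protein mass.

5. For your ranking by share, sum each fragment's competable counts over all slices and the pellet, correcting for the proportion loaded. Divide by the total for complex I. If released regions hold a fraction f, your original shares need multiplying by (1 − f). Without f, describe only the label in the excised band.

6. Compare the total with the label in undigested complex I. Also label and digest your purified enzyme and put it directly on an SDS gel. Extra labeled bands there point to losses from the native band, although purification may affect labeling and cutting.

7. Place labeled and unlabeled fragments on the subunit sequences, grouping precursors with their products. Unlabeled overlaps narrow the candidates, but treat ends inferred from mobility as approximate.

The ranking also reflects crosslinking efficiency, so it gives neither affinities nor a count of sites. Several regions may border one pocket.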